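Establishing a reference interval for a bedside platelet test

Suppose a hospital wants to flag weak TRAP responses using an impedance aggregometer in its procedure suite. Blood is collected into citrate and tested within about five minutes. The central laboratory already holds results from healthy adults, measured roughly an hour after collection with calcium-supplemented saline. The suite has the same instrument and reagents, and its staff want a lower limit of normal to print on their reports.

First fix the interval from draw to test, and choose the diluent for that interval before calculating any limit. For TRAP at five minutes, use plain 154 mM NaCl. Saline with 3 mM CaCl₂ enhances aggregation in citrated blood that has stood for 30 to 120 minutes, but in fresh blood it gives only around 70% of its rested response. Plain saline needs no such wait and seems to give the higher early reading. Copying the central laboratory's recipe and limit could therefore label normal people as poor responders.

Next, collect new reference samples from healthy adults using the suite's exact tube, diluent, agonist and delay. For a conventional central 95% interval, take the 2.5th percentile as the lower limit. Do not simply rescale the old values.

Support for the early advantage of saline is slim, so confirm it on split samples with both diluents at five and 30 minutes. It may not hold with antiplatelet drugs, platelet disorders or low counts. If an established clinical threshold must be used, retain the timing and diluent under which it was validated.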